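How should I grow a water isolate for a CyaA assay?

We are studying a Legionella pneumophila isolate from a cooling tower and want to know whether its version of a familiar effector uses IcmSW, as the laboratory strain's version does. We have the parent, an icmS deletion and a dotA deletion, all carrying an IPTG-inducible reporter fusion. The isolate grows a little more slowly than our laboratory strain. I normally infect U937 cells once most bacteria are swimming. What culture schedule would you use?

Induce in early exponential phase for around 2.5 hours, and infect with late exponential bacteria that are still dividing. Dot/Icm is operational at that stage, and your promoter provides the substrate.

Waiting for swimming cells is risky. In the laboratory background, an icmS deletion causes the coupling protein DotL to be degraded as growth ends. Even effectors that ignore IcmSW then look dependent, and an equally old parent culture cannot control for this because it retains DotL.

That behavior needs checking in your isolate, so don't borrow another strain's optical density. Take parent and mutant samples every hour into stationary phase, and probe equal cell amounts for DotL. Choose a harvest point where the bands still match, and count backward to set the IPTG addition.

Confirm similar fusion levels, wash, spin equal inocula onto differentiated cells, and determine cAMP one hour later. Report (ΔicmS − ΔdotA) / (parent − ΔdotA). Run RalF, which should give roughly one, and SdeA, which should give much less. A depressed RalF value suggests that you collected too late.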